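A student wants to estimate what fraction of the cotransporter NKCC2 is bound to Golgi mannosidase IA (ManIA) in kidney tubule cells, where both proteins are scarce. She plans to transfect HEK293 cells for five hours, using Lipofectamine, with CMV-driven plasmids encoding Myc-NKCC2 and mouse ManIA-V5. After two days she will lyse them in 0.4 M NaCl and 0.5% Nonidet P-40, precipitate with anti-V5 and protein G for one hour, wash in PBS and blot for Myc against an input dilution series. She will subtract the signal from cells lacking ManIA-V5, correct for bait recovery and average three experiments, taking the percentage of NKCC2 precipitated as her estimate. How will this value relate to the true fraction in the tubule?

Suppose we get clean blots and three agreeing experiments, yet the number is wrong. Where could that happen unseen?

We might suspect aggregation or sticking. Cells lacking ManIA-V5 control for binding to beads and antibody, but not to excess bait. Still, we needn't invoke sticking, because even perfectly specific binding depends on concentration. With ManIA in excess, the bound fraction is roughly its concentration divided by that concentration plus the dissociation constant. CMV expression could raise a scarce protein tens of times or more. As an illustration, a fiftyfold rise turns 1% occupancy into about 33%. Overexpression also tends to accumulate immature NKCC2 in the early secretory pathway, whereas much of the tubule's NKCC2 has moved beyond the Golgi and out of ManIA's reach.

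Then we dilute into salt and detergent, incubate and wash. An enzyme and its substrate can separate within that hour, and correcting for bait recovery doesn't restore lost partners. This lowers the value, but there is no reason for the errors to cancel.

Her percentage will most likely overestimate the tubule fraction, possibly greatly, though dissociation means it isn't even a secure upper limit. She should report it as co-precipitation under overexpression. Estimating the native fraction requires endogenous proteins in tubule cells, ideally crosslinked before lysis with capture efficiency calibrated.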